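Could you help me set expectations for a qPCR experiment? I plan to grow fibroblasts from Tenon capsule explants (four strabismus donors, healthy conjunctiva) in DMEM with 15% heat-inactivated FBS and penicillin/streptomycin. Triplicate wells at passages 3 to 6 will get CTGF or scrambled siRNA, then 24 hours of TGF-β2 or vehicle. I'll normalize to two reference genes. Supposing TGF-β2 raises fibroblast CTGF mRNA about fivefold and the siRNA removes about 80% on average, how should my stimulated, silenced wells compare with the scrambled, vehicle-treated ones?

Your stimulated, silenced wells should have about the same CTGF mRNA level as the scrambled, vehicle-treated wells. A fivefold induction with 20% of the transcript remaining gives 5 × 0.2 = 1, or a ΔΔCt near zero.

That arithmetic assumes the wells contain essentially fibroblasts, so it is natural to wonder about conjunctival epithelium carried over with the explants. To shift the result, those cells would have to supply a substantial share of the RNA. They grow and replate poorly in DMEM with serum, while Tenon fibroblasts expand rapidly, so by passages 3 to 6 their contribution should be negligible.

With scrambled plus vehicle set to 1, expect about 5 for scrambled plus TGF-β2, 0.2 for siRNA plus vehicle, and 1 for siRNA plus TGF-β2. Donors will scatter around this, since knockdown of 70 to 90% would give roughly 1.5 to 0.5. Average the triplicates and compare ΔCt values within donors, treating n as four. A return to baseline is what successful silencing looks like here.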